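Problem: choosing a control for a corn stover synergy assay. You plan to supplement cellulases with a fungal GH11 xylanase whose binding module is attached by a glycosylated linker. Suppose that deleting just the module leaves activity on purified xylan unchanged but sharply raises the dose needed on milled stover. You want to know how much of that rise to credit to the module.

The linker remaining on your deletion may account for part of the rise. Results on this vary between labs, so check by expressing the linker-free catalytic domain in the same host. Titrate all three proteins per mole on stover, in replicate and well below their melting temperatures, and find the doses D giving equal glucose release. D(linker-free)/D(full-length) measures the net benefit of module plus linker, and D(deletion)/D(linker-free) measures the linker's apparent effect. Run this at small scale first, and carry both truncations forward if they differ beyond error.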